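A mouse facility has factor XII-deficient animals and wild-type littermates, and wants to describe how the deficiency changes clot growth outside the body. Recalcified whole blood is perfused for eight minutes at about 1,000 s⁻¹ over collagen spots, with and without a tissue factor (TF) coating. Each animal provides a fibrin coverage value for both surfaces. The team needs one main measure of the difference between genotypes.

Start with what produces the signal. Let B be wild-type fibrin coverage above background, and let f be the fraction lost without factor XII. Deficient blood then gives B(1 − f), so the observable difference is:

Δ = wild-type coverage − deficient coverage = Bf.

Choosing plain collagen tries to maximise f but overlooks B. If collagen barely clots within eight minutes, Δ stays tiny even when f equals one. Dividing by B only magnifies noise.

Immobilised TF raises B greatly, and f need not fall to zero, because TF-initiated fibrin formation can still draw on factor XIIa. Thus Δ grows whenever B rises by a larger factor than f falls.

Accordingly, use Δ on collagen/TF as the main measure. Report both baselines and Δ(with TF) − Δ(without TF). Since excessive TF could drive f towards zero, titrate it until wild-type fibrin accumulates mainly between four and eight minutes.

Algebra cannot guarantee that f remains appreciable. Evidence from human blood is limited and inconsistent across laboratories, and mice may differ. Check that corn trypsin inhibitor, which blocks factor XIIa, lowers wild-type fibrin on your coating, and adjust TF if it does not.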